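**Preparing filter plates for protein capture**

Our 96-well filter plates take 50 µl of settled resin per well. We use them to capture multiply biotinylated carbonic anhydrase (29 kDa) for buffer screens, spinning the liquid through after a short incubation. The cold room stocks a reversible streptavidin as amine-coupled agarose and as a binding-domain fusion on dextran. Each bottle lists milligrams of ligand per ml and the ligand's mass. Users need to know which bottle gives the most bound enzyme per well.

A well's capacity is the number of ligands it holds multiplied by the targets each ligand binds, just as in a column.

1. Convert each label to nmol/ml, using mg/ml × 1,000 ÷ the kDa of the whole assembled ligand. The anchor adds weight without adding biotin sites.
2. Multiply by targets per tetramer, starting with 1.0 for amine coupling and 1.5 for the fusion. Orientation helps, but only modestly.
3. Halve the fusion figure if you will run it half saturated to let detached ligand rebind, unless the label already reflects this.
4. Choose the larger product. Even saturated dextran may carry only a third as much ligand, in which case the agarose binds about twice as much despite its blocked sites.
5. Multiply by 29 and by 0.05 ml to obtain micrograms per well. Load 80% of this to leave a margin.
6. Overload spare wells of each resin at your actual incubation time, subtract filtrate and washes from input, and assay the eluate. The starting values are thinly supported and may not hold for this enzyme or for brief contact.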